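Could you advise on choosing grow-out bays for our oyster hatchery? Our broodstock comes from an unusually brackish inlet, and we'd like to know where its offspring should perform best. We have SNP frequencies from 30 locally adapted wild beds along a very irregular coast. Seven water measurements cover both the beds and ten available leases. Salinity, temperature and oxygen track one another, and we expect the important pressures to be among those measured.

Give each standardized measurement its own latent factor mixed model, then assemble the seven effect vectors as columns of B. Score each lease by its geometric offset, dᵀBᵀBd/L, with d its scaled differences from your inlet and L the SNP count. Try low-scoring leases first.

A single combined model would split effects erratically among your correlated measurements, since thirty beds provide little information. That noise can hurt rankings more than the double-counting in separate models does. Support comes from simulations, so compare against environmental distance and rerun with each bed withheld.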